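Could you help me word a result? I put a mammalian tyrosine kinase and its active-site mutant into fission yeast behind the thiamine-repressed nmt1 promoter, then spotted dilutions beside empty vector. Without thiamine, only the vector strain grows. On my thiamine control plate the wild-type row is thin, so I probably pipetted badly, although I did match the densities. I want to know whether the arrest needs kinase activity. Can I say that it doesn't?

No, because that thin row may be your answer. Repressed nmt1 leaks, and a little potent kinase can inhibit growth. Full induction can make even a barely active mutant inhibitory, erasing the difference.

Grow fresh, independent transformants with thiamine, match their densities, and spot both plates again, treating them as low and high expression. Compare wild type with mutant on thiamine first. If only wild type falls behind the vector, that supports catalytic dependence, provided a blot after brief induction shows the mutant is made. Why the induced mutant inhibits growth remains open until you test its residual activity.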